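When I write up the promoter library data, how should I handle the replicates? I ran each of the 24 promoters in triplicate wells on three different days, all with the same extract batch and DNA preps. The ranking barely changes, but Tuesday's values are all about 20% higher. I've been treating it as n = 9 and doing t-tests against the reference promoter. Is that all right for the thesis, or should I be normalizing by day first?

Account for day, and treat it as n = 3. Wells on the same day share a reaction setup, so they are technical replicates, and counting all nine as independent can make your p-values misleading. The Tuesday shift itself is ordinary.

Subtract the blanks, average each triplicate, and take logs, which turns a 20% scaling into a constant offset. Fit a two-way ANOVA to those 72 values with promoter and day as factors and no interaction term, then use Dunnett's test for the 23 comparisons against the reference. In R, that is lm(log2(signal) ~ promoter + day), with both as factors, followed by emmeans. The day term does the normalizing for you. Check the residuals, as promoters near background may be much noisier.

For the figure, divide each promoter by that day's reference and show the three daily points with their geometric mean on a log axis. Report fold changes with 95% confidence intervals from the model. Avoid testing against the normalized reference values, since they are all exactly 1 and have no variance.

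In the methods, write "three independent experiments on separate days, each in technical triplicate, using one extract batch and one DNA preparation per construct." That is fine for a thesis. If a conclusion rests on a small difference between two promoters, repeat those with fresh DNA preps, since prep quality alone can shift expression.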